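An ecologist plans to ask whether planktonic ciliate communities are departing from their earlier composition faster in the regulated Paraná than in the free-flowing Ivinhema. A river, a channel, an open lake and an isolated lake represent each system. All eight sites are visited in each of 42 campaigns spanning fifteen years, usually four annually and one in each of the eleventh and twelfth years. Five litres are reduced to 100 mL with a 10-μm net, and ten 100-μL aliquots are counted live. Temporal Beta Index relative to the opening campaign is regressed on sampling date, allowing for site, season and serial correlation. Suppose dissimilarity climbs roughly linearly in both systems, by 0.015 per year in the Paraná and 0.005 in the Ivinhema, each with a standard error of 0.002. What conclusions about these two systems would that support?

The slopes differ by 0.010 per year, with a standard error of about 0.003 if the estimates are independent. That amounts to roughly 0.15 more dissimilarity over fifteen years, so any competing explanation must produce a sizeable drift that differs between systems.

Each site's opening sample is reused in every comparison, so its peculiarities never average out. However, an unusual baseline mainly shifts the intercept. It could flatten the Ivinhema slope if dissimilarities there began near their ceiling, but that would be obvious in the values, and nothing described suggests it.

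Counting error also need not cancel. The aliquots represent only 50 mL of original water, so even identical communities will appear somewhat different, especially when sparse. Constant differences in density or net retention again mostly affect the intercept. Manufacturing the whole contrast would require, roughly, a sustained severalfold decline in counts concentrated in the Paraná. The recorded totals would reveal this, and it would itself be substantial ecological change.

Finally, the systems differ in catchment, nutrients and connectivity as well as regulation. With one system of each kind, those differences could account for the whole contrast. This limits its explanation but leaves the comparison intact.

The results support progressive departure from the opening composition in both systems, faster in the Paraná by about 0.010 per year (approximate 95% interval, 0.004 to 0.016). This applies to net-retained ciliates at the sampled sites over this period. It is consistent with an effect of regulation, but does not establish that cause or show that the change is degradation.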